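Anyone running gel shifts would assume that more free DNA means a protein has let go. My reading says that a ligand can also supply free DNA by preventing precipitation, so the loss of affinity gets overstated.

Likewise, bacterial protein that survives a protease wash is credited to injection into host cells, although engulfed bacteria protect some too. That may explain differences between cell lines. Both methods overlook a second route to the signal.

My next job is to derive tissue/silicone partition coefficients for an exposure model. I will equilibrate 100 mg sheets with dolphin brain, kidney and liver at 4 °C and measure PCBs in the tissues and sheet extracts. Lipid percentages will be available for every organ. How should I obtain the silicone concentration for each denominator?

I could treat everything extracted as having one origin, but any other origin would then swell my number. Absorbed lipid is my equivalent of the rescued precipitate or the engulfed bacteria, since it brings additional PCB into the extract. My denominators would be too large and my coefficients too small.

Bacteria can be stained and counted separately, but I must estimate my extra contribution by weight. The lipid percentages won't do, because uptake is tissue-specific without tracking them. The thin evidence suggests gains near 0.3% in brain and 0.6% in leaner kidney, so I should expect at least twofold variation.

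I'll record each clean, dry sheet's mass m on the microbalance, then wipe, rinse, dry and reweigh it after exposure for its fractional gain f. Each denominator will be A/[m(1 + Kf)], with A the blank-corrected amount and K that congener's lipid/silicone partition coefficient.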